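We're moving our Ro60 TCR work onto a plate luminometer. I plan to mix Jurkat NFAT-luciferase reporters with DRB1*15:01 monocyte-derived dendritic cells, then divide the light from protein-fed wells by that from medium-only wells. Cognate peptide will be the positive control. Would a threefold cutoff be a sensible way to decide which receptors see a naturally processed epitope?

Any cutoff depends on a quiet denominator. With a GFP readout, a Ro60 reporter can respond strongly to unloaded dendritic cells through HLA-DR. Be ready for that with luciferase too, where it could push a good receptor's ratio toward one.

Add the same donor's monocytes or PBMCs to the plate, each with unloaded wells. Use 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 PBMCs. To load efficiently, premix Ro60 with high-titer anti-Ro60 IgG for at least an hour and dilute tenfold to 2 µg/mL protein and 20 µg/mL IgG. Control with unrelated complexes and Ro60 plus healthy IgG. Test loaded and unloaded wells with anti-HLA-DR or isotype at 10 µg/mL.

A blockable baseline might reflect the cells' own Ro60, though another HLA-DR ligand would look identical. Keep the receptor if peptide confirms it.

Calculate ratios on dendritic cells when they are dim unloaded, and otherwise on a quiet alternative, requiring a blockable rise over controls. If every presenter is bright, postpone the call and change donors.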